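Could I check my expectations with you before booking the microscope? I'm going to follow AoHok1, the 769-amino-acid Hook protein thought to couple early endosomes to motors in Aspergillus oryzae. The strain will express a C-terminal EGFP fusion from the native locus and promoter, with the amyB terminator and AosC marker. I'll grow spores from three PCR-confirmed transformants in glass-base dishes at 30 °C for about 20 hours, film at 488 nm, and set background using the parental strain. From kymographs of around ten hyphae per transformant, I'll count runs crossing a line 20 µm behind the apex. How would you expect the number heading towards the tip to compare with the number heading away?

The first thing I notice is that the EGFP sits on the C-terminus, the end Hook uses to attach to endosomes through its FTS and FHIP partners, and the fusion will be the only copy. Could the tag disable it? If it blocked cargo binding, you would see diffuse signal with few moving spots. If it prevented dynein recruitment, endosomes would pile up at the tip. Either would be obvious in the first movie, and neither is especially likely, since fungal Hook proteins generally tolerate a C-terminal fluorescent tag.

A subtler defect might lower speed or run frequency, but to change your ratio it would have to make labelled endosomes cross the line more often in one direction. Kinesin-3 carries them out, dynein brings them back, and Hook rides on them both ways. After 20 hours that circulation should be near steady state, and even a modest sustained imbalance would fill or drain the apical 20 µm within minutes. Tip growth and endosome formation or maturation contribute little beside the shuttling itself. So the tag doesn't change my prediction.

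I would expect roughly equal numbers towards and away from the tip, in all three transformants, with spots moving at around 2 µm per second and drawing criss-crossing diagonals on the kymographs. Individual hyphae will scatter because the counts are small, but the totals should come out close to 1:1. Go ahead and book it.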